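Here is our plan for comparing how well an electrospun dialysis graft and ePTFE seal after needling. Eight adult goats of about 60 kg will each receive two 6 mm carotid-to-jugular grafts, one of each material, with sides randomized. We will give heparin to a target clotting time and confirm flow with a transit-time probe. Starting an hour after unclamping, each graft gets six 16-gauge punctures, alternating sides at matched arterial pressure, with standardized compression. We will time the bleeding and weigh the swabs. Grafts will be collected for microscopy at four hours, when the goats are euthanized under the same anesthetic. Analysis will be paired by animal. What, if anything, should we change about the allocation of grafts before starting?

Start with the blood leaving the heart. It travels up both carotids, and on each side some crosses a graft and returns through the jugular. Two shunts will lower vascular resistance and raise cardiac work, so pressure could drift during the session. Over weeks that load might matter, but these goats are supported under anesthesia for four hours, and you are alternating punctures at matched pressure.

Blood entering the grafts also bypasses the head, and a goat's brain depends heavily on its carotids. That would worry me if both arteries were tied off. Assuming the usual end-to-side connections, sewn one side at a time, a forward path remains, so I would not give up pairing for that reason.

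Next, the blood touches the graft wall. Could one material release something that circulates and changes sealing in the other? You describe no drug coating, and two short tubes are unlikely to consume enough platelets to matter. Heparin will wane between doses, but both grafts receive the same blood, which is exactly why pairing helps.

At the needle hole, blood either clots in the track or escapes. What drives it out is pressure inside the graft, and a narrow venous connection could raise that despite matched arterial pressure. Randomizing sides keeps the surgeon's more awkward side from being tied to one material, and your flow probe should reveal a serious narrowing. Plasma weeping through a porous wall could add weight to the swabs, but bleeding time gives you a separate reading.

Keep the allocation as planned, with one graft of each material per goat, sides randomized, and the eight animals as your units of analysis. My one precaution is to take the flow readings with both grafts open, just before needling, since opening the second can alter the first. I am fairly confident that this design will give a fair comparison of early sealing.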